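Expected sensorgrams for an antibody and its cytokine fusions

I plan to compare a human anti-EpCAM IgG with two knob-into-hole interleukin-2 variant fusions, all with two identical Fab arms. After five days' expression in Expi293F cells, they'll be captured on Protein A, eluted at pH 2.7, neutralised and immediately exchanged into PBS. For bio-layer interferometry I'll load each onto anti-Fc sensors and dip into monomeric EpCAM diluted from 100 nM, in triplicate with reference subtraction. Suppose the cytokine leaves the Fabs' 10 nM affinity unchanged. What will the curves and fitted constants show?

All three proteins should give nearly the same curve shapes and a fitted KD of about 10 nM. The antibody is on the sensor and EpCAM is monomeric, so each Fab binds independently, there is no avidity, and a 1:1 model is appropriate.

The signal will rise during association, faster and higher as the concentration increases, and then decay exponentially in buffer. At equilibrium, about 91% of sites will be occupied at 100 nM, 50% at 10 nM and 9% at 1 nM, although the lower concentrations may not level off within a short run. As a rough illustration, an on-rate of 10^5 per molar per second would pair with an off-rate of 10^-3 per second, giving a dissociation half-life near 12 minutes.

What could disturb this is the pH 2.7 elution, since engineered fusions can aggregate or suffer clipping during preparation. However, brief acid exposure followed by neutralisation and immediate buffer exchange is routine and usually leaves most of the protein intact. More importantly, the assay is insensitive to a modest damaged fraction. Clumped antibody on the sensor cannot give monomeric EpCAM a multivalent grip. Fragments without an Fc are not captured, and molecules with inactive Fabs merely lower the maximum response. The fit depends on the EpCAM concentration, so it needs no accurate figure for active antibody. Shifting the KD would take a substantial population of Fabs that still bound but with altered kinetics, and nothing here points to that.

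The straightforward expectation therefore holds. The fusions may give somewhat smaller EpCAM responses at equal loading signal, because some of the loaded mass is cytokine. Once normalised to maximum response, the curves should nearly overlay, with similar on- and off-rates and KD values of about 10 nM for the IgG and both fusions, within replicate scatter.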